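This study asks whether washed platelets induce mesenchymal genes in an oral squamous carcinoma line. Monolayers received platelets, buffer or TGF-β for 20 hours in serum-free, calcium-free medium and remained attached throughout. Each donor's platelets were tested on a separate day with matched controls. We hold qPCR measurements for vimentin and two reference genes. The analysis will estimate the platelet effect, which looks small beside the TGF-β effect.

The assay medium contains no calcium to speak of. In ordinary DMEM, calcium may blunt induction by letting platelets activate before reaching cells, and a weak result would justify titrating EGTA. That cause is absent here, so analysis will proceed without a chelation experiment.

We will subtract mean reference Ct from vimentin Ct, then subtract the matched buffer value to obtain each donor's ΔΔCt. The mean and its 95% confidence limits will be converted using 2^(−ΔΔCt). A small effect will be reported as small under these conditions, together with baseline expression.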